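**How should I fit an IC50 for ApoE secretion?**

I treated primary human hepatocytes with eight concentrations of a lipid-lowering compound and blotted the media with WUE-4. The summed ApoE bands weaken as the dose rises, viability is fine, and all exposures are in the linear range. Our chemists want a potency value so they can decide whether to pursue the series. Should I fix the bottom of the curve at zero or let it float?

**Best answer:** Most people would fit those intensities directly, but either curve could mislead. WUE-4 under-detects sialylated ApoE even after SDS-PAGE, so a compound that increases sialylation can look like a secretion inhibitor.

First split every medium sample, including vehicle. Incubate half with neuraminidase and half with buffer, starting with one hour at 37°C, then blot them together. Confirm that extra enzyme adds no signal and that detection remains linear. Fit the digested values, letting the bottom float if they define a plateau. If the decline disappears, there is no secretion IC50 to report.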